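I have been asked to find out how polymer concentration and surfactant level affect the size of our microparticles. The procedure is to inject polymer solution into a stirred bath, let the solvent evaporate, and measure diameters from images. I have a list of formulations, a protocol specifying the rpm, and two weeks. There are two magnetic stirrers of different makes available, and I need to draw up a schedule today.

My first thought is to give each stirrer half the formulations. But stirring is what breaks up the droplets, and the same setting need not deliver the same agitation. A change of model can move mean diameter by around a third, enough to fake or bury a surfactant effect.

Would replicates warn me? They would not, since each would inherit the same bias. Could I argue from the rough 1/rpm dependence that the speed mismatch would have to be absurd? That only addresses speed, while motor behavior, coupling and plate design might all matter.

So I will use one stirrer if the schedule allows, with a fixed vessel, bar and needle. I will begin with three independent reference batches and at least 200 measured particles, and repeat that reference after any hardware change.

If I need both units, every formulation goes on both. I will fit log(mean diameter) = formulation + stirrer + interaction, one row per batch, and check each effect within each unit. Little evidence exists on how stirrers differ, so I must measure mine.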